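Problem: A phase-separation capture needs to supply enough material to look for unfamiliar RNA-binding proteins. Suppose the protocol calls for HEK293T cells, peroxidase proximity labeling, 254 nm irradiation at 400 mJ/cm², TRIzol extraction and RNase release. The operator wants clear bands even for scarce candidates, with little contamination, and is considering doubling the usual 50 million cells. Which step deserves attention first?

The detail to notice is that UV is being used for a discovery experiment. Under these conditions it recovers far less protein on blots than mild formaldehyde does. Nor does it buy a cleaner result on the standard checks: both treatments leave histone H3 and actin unenriched, and both make recovery of known binders depend on RNase.

Remedy: Finish the 1-minute labeling, fix in 0.1% formaldehyde for 10 minutes at room temperature, and stop the reaction with 5 minutes in 125 mM glycine. Extract as before.

Verification: The benefit is not assured with fewer cells, other doses or another cell type. In those cases, split a sample among formaldehyde, UV and no crosslinker, each with and without RNase. Blot equal shares alongside lysate for H3, actin and a known binder lacking an RNA recognition motif. Look for stronger, RNase-dependent binder recovery without the two contaminants.

Follow-up: Fixation may also retain proteins that merely touch a binder. Change the crosslinker before growing more cells, and reserve UV, with an uncrosslinked control, for confirming important candidates.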